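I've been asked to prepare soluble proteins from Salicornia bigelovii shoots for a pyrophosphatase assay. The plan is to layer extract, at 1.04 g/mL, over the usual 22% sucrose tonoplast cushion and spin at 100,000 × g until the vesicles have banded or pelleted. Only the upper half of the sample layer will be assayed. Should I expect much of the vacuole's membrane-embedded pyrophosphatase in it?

That cushion was designed around other plants, and cutoffs can misclassify subjects unlike those they were set on. An inactivity threshold that scores sleep reasonably in lean mice can miss the extra sleep of obese ones. There is a real mismatch here too, since this tonoplast bands at an estimated 1.11–1.13 g/mL and most should pass through the cushion.

To hurt me, though, the mismatch would have to change what I collect. Anyone harvesting the interface would lose material, but I'm sampling well above it. Whether vesicles stop on the cushion or travel to the bottom, they have left my layer.

I expect very little of the membrane enzyme in my sample. I'll keep the cushion as written, draw off the upper half gently and run the assay.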